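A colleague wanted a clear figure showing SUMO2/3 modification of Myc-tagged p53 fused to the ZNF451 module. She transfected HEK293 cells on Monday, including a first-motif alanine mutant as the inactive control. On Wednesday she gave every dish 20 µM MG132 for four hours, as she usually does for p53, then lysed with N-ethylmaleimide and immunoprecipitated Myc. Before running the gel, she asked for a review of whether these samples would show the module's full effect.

They may understate it, chiefly because every dish received MG132. This fusion appears to undergo little degradation over four hours, so there is little to rescue. Proteasome inhibition does, however, shrink the free SUMO2/3 pool, which probably explains why it can lower the modified fraction. She should repeat the experiment without the drug.

Her control also needs replacing. With just one SUMO-interacting motif disabled, the module can still modify and repress p53 in cells, so both must be mutated.

The repeat should include unfused p53, a noncleavable p53-SUMO2 standard, and a dish treated with 5 µM ML792 for four hours to confirm that the bands are conjugates. For each pulldown, she should divide the SUMO2/3 signal by the Myc signal and express that relative to the standard.

Because the evidence is slim and not all laboratories agree, she should keep an MG132 dish for comparison. A lower ratio with less free SUMO2/3 and unchanged total fusion would suggest depletion, provided a hot SDS lysate shows that conjugates have not simply become insoluble.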